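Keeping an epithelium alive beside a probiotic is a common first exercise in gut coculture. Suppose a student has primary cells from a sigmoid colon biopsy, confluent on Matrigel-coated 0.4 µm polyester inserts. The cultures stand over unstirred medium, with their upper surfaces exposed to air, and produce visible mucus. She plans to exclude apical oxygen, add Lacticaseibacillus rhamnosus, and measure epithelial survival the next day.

Health in air does not predict survival here. On standard inserts, anaerobic conditions produce damaged patches, and even probiotics can then destroy most of the sheet. The appropriate support is 8 µm polyester bearing a thin collagen film, without which cells on such large pores never reach confluence.

To anchor the film, expose the membrane to plasma (5 minutes) and 5% aqueous aminopropyltriethoxysilane (one hour). Wash it, add 1% glutaraldehyde (30 minutes), and let it dry. Cast 200 µL of neutral collagen I (1 mg/mL) within a 12 mm mold and allow it to set (37 °C, 30 minutes). Dry the unmolded gel (40 °C, at least 5 hours), rinse, mount on an oxygen-impermeable insert, disinfect, and apply 1% Matrigel.

Culture the cells for six days submerged and four in air before sealing them anaerobically, maintaining growth factors throughout. Score coverage across the entire surface, because nuclear stains cannot count detached cells. Experience with this support is narrow and extends only to two days of coculture, so test every donor alongside standard inserts.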